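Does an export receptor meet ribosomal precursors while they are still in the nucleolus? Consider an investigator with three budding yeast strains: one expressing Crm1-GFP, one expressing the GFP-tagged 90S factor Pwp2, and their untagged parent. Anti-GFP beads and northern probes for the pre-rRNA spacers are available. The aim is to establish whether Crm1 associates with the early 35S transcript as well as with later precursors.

Prepare a buffer suited to exportin interactions: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors. With 0.2% NP-40, it allows Crm1 to recover 35S, 27S and 20S, and no Ran supplement is required. The customary Tris/acetate/magnesium/Triton mixture can lose all three while performing well with assembly factors.

Chill cultures for five minutes with 0.1 mg/ml cycloheximide. Break the cells in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide. Combine 15 A260 units of cleared extract (250 µl) with 500 µl of phosphate buffer containing RNase inhibitor, bringing NP-40 to 0.2%. After two hours at 4°C with 25 µl of beads, wash four times in phosphate buffer with detergent. Reserve one fifth for checking bait and extract RNA from the remainder.

Pwp2, handled identically, should yield 35S and 23S but no 20S, 27S or 25S. The buffer preference rests on limited, qualitative evidence, so verify it on a divided extract.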